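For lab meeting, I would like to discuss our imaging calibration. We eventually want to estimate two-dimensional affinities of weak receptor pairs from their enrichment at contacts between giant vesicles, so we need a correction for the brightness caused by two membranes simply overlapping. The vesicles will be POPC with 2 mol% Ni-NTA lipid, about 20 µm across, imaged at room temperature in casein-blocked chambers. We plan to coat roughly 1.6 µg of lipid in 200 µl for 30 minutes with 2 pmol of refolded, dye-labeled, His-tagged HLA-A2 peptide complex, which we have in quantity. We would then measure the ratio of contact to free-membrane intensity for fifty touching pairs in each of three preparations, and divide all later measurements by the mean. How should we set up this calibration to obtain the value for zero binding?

Two overlapping membranes should give a ratio near two, modified by blur and dye orientation. Your mean represents zero binding only if HLA-A2 is neither attracted to nor excluded from contacts.

At 760 g/mol, 1.6 µg is about 2.1 nmol of lipid, with 1.05 nmol facing outward. Assuming 0.7 nm² per lipid, the area is 1.05 × 6 × 10¹⁴ × 0.7 ≈ 4.4 × 10¹⁴ nm², or 4.4 × 10⁸ µm². Your 1.2 × 10¹² protein molecules could therefore reach 2,700 per µm².

Self-binding across the contact would raise the ratio by a fraction roughly equal to density divided by the two-dimensional dissociation constant. Even an assumed constant of 27,000 per µm² gives 2,700/27,000, or 10%. Several times weaker binding would be negligible and several times stronger serious, so this cannot establish that HLA-A2 is inert.

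Exposed Ni-NTA is 2% of 1.05 nmol, or 21 pmol, against 2 pmol of protein. Capacity is ample, but spare sites might catch histidines on the opposing vesicle's protein. Conversely, tightly adhering bilayers could exclude an ectodomain about 7 nm long. Casein limits sticking to glass without ruling out either effect, and more pairs would only measure the bias more precisely.

A lipid dye largely avoids these problems because it reports overlap at each contact. I would include a trace of a spectrally separate one and divide the protein's contact-to-free ratio by the lipid's, both here and in later experiments. Zero binding then corresponds to one, and your three HLA-A2 preparations test that baseline.

I expect lipid ratios near two and am fairly confident in this correction, but less sure that HLA-A2 will give one. As precautions, repeat with tenfold less protein to expose density-dependent enrichment, and measure free membrane parallel to the contact to limit polarization bias.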